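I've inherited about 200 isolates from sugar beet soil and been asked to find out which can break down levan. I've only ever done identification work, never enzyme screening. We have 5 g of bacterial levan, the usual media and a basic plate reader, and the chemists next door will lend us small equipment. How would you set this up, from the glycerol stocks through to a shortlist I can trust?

I'd screen on levan agar, then confirm by reducing sugar release. Streak the stocks on tryptic soy agar or R2A at 28°C and check purity. Spot twelve isolates per plate on mineral agar with 0.05% yeast extract and 0.5% levan, omitting other sugars, which can repress levanase. At 20 mL per plate, that uses under 2 g. Keep master plates and separate any spreaders.

Check daily and mark both cloudy and clear halos as candidates, since partial digestion of high molecular weight levan can make agar cloudier. Before flooding, save plugs from cloudy halos and distant agar to melt and compare by TLC.

After three to five days, flood with 95% ethanol for 15 to 60 minutes. Intact levan turns white, leaving clear halos around degraders. Iodine won't work. Try one plate first with a spot of commercial fructanase known to attack levan.

Grow positives and doubtful isolates in 2 mL of the same medium without agar. Test both supernatant and washed cells, since the enzyme may stay attached. Mix 50 µL with 50 µL of 1% levan in pH 6 phosphate buffer and incubate at 30°C for one and four hours. Add 100 µL of dinitrosalicylic acid (DNS) reagent, heat at 95°C for five minutes in a borrowed block, and read at 540 nm against fructose standards. Include levan-only and time-zero blanks.

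Shortlist isolates that repeat in three independent cultures. If halos are poor, screen everything by DNS using microplate cultures. Finally, borrow TLC equipment: a ladder of oligosaccharides indicates endo activity, while fructose alone suggests exo activity.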